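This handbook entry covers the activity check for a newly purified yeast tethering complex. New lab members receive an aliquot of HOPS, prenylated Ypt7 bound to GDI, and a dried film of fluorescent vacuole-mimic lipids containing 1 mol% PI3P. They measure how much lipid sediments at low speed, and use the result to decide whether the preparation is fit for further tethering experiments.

Customary PI3P levels become a problem with yeast CORVET, which needs about 10 mol% in a complete dilinoleoyl background. This check uses HOPS, which tethers Rab-loaded membranes of varied composition, so use the film as supplied.

1. Hydrate the film and extrude to 100 nm, so that vesicle size is consistent between checks.
2. Add one Ypt7 per 1,000 lipids, 1 mM GTP and 20 mM EDTA, and hold at 30 °C for 30 minutes. Chelating magnesium permits nucleotide exchange.
3. Add 25 mM magnesium chloride to stabilize the bound GTP.
4. Combine 0.17 mM lipid with 100 nM HOPS for 10 minutes at 27 °C to let clusters form. Prepare buffer-only and Rab-free tubes to reveal nonspecific settling.
5. Read the fluorescence, spin at 2,500 × g for 5 minutes, and read the supernatant. This gentle spin preferentially removes clusters.
6. Report 1 − (second reading / first reading). Accept preparations that clearly exceed both controls, because that demonstrates Rab-dependent tethering.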